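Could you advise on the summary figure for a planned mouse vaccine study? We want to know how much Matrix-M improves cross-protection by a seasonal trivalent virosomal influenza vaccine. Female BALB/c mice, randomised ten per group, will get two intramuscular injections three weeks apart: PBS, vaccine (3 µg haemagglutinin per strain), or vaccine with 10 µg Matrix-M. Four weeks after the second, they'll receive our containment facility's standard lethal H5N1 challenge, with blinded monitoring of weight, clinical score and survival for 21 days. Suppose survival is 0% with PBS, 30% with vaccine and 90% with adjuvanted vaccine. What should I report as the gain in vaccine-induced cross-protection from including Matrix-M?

Report a gain of 60 percentage points in survival, from 30% with vaccine alone to 90% with Matrix-M. With ten mice per group, the 95% confidence interval is roughly 17 to 81 points by the Newcombe method, and a two-sided Fisher's exact test gives a p value of about 0.02. That supports a real improvement, although its size is imprecise.

The two vaccine groups are the right comparison because they share the antigen dose, route, schedule and challenge. The absence of survivors with PBS confirms that the challenge was lethal and leaves no background survival to subtract. You could also describe survival as threefold higher, but that ratio is unstable with only three survivors in the reference group, so I would lead with the absolute difference.

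Since there is no adjuvant-only group, one might ask whether Matrix-M protects the mice by itself through innate stimulation. For that to explain the gain, a strong antiviral state would have to be present in the airways at challenge. Matrix-M acts mainly in the injected muscle and draining lymph nodes, and the cytokine release and cell recruitment subside within days. Your challenge comes four weeks after the last intramuscular dose, and any residual effect is very unlikely to rescue mice from lethal H5N1. It would matter much more with dosing into the airway or a challenge within a few days. At your interval, the benefit is reasonably attributed to a stronger or broader response to the vaccine.

Show Kaplan–Meier curves for all three groups, with weight and clinical scores as supporting outcomes. Your summary could read: "Including Matrix-M increased vaccine-induced survival after H5N1 challenge from 3/10 to 9/10, a gain of 60 percentage points (95% CI approximately 17 to 81), while no PBS controls survived."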